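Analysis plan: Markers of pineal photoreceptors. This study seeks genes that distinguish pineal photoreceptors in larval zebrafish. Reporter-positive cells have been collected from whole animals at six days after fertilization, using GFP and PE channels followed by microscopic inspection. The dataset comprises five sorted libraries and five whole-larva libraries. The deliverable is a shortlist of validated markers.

Enrichment rank alone will not determine selection. Co-sorted digestive cells can survive both fluorescence checks, and their plentiful, tissue-exclusive transcripts may exceed both photoreceptor and stress genes in enrichment.

Because this does not happen in every sort, we will first assign leading genes to tissues. Any cluster of pancreatic enzymes or other foreign organ products will be treated as suspected contamination, and genes correlated with it across replicates will be flagged. The ranks of known pineal-restricted genes will set our search depth, however low they fall. Candidates spanning that interval will require confirmation by whole-mount in situ hybridization.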